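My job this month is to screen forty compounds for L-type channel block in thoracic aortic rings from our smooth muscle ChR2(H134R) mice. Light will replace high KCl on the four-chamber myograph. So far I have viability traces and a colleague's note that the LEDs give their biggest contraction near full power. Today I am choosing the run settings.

I need a contraction that depends on L-type channels, and the biggest one probably won't. Bright light preserves nearly full force under nifedipine, seemingly by admitting calcium through the opsin, and it pushes cell pH upward. Real blockers would look inactive.

So I'll start with two light-response curves, one untreated and one in 1 µM nifedipine, verified against KCl. I'll meter the light at the tissue and cover 0.01 to 7 mW/mm², mostly below 0.2, allowing seven minutes per level. Each curve gets fitted to T = Tmax/[1 + (EL50/I)^s], for intensity I, midpoint EL50 and slope s. My upper limit is the last intensity where 1 − T(nifedipine)/T(untreated) reaches 95%.

I expect to work near 0.05 mW/mm² with roughly a third of maximal force, but that guide rests on one mouse line, so my curves decide. I won't pass 0.1 without confirming stable intracellular pH. Screening gets fresh rings and a nifedipine control, with less light if that control contracts appreciably. Hits need calcium current recordings.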